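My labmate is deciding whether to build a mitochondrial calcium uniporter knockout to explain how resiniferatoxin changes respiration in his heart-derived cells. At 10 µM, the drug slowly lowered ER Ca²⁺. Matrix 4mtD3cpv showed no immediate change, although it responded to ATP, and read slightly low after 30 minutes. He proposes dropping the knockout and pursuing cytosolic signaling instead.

Repeat the first minutes of drug exposure with mito-R-GECO1 before abandoning the knockout. His decision rests on a flat trace from a probe that can overlook the slight matrix gain produced by gradual ER release. The ATP control shows only that it sees large pulses. The late dip cannot exclude uptake either, since prolonged resiniferatoxin reduces ER–mitochondria contacts and an initial increase gives way to a decrease.

He should keep the 10 µM dose and image two days after transfection, in Ca²⁺-free medium with 1 mM EGTA. Frames taken 5 seconds apart should cover baseline, several minutes of drug, and a closing addition of 1 µM ionomycin. Each cell's background-corrected change, divided by its baseline, is then compared with vehicle at matching times.

The red probe's advantage has not been widely tested, and it brightens as pH rises, so he needs a parallel matrix pH recording. An early increase that survives this check and shrinks with TRPV1 knockdown would keep mitochondrial uptake among the candidate mechanisms and justify making the knockout.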